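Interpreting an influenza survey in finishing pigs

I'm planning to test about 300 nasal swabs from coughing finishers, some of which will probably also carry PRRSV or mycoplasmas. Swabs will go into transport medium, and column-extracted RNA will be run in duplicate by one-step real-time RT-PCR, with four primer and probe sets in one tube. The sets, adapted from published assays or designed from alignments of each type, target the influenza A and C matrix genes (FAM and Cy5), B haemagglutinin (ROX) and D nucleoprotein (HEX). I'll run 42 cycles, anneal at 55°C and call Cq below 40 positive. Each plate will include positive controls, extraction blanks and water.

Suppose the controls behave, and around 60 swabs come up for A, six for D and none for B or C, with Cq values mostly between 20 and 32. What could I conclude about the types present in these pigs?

With other respiratory agents in these swabs, the natural question is whether they could produce false influenza signals. That would require two primers and a probe all to bind an unrelated sequence, in the right orientation and close together. PRRSV and mycoplasmas are unrelated to influenza, so this is very unlikely, even with annealing at 55°C. Duplicate signals at Cq 20–32 are also well clear of the late cycles where stray amplification tends to appear. Clean blanks argue against contamination, and working B and C controls show that those reactions could detect their targets.

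The counts can therefore be taken at face value. Sixty of 300 is 20%, with a 95% interval of roughly 16–25%, and six is 2%, with an interval of roughly 0.7–4%. Zero gives an upper limit of about 1%. These intervals widen if many pigs share a farm.

Influenza A is the predominant type in these coughing finishers, D is present in a small minority, and B and C are absent or too uncommon for this survey to detect.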